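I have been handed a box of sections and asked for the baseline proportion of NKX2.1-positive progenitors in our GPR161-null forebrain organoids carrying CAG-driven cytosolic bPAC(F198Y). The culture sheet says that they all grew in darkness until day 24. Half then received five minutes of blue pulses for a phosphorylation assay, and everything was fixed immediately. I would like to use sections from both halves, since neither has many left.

I will pool both halves, count NKX2.1-positive cells as a fraction of progenitors in each organoid, and report the mean with its uncertainty. I would keep them apart if the light had run for days or weeks, because sustained cAMP from even a cytosolic cyclase can suppress ventral fate in this mutant. These organoids had five minutes of light just before fixation, which leaves no time for progenitors to change identity. Both halves were patterned under the same dark conditions, so both represent this line's baseline.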